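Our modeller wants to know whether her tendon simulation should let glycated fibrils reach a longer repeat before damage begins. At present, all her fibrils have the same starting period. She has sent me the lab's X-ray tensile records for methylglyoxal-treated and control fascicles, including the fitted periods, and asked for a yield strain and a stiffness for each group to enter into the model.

I must compare the preload periods, D₀, first. Methylglyoxal can shorten them by 1–2 nm, approaching a native fibril's entire extension to yield. Applied to her shared baseline, strains from that shorter start would put the damage threshold too high. If D₀ differs, I'll send each group's D₀, absolute D at yield, and stiffness as the maximum slope of smoothed fibril stress against D in MPa/nm, with percentages as background. She should raise the threshold period only if the confidence interval for treated-minus-control D at yield supports it.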